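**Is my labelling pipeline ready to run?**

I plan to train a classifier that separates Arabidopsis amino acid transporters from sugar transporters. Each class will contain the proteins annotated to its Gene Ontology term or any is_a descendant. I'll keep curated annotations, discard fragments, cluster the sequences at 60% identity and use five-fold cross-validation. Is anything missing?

**Best answer**

Many of your labels will be inherited: a protein is assigned to a narrow category, and a hierarchy carries it into a broad one. That makes two claims, and vetting the first says nothing about the second. If a category is filed under the wrong parent, its correctly described members all arrive in the wrong class.

Here, curators vouch for the connection between protein and term, while you take the connections between terms on trust. Any error there would teach your classifier to accept non-transporters, and it could still score well.

GO's is_a links can be wrong. The 2025-03-16 release puts glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171), although glutamate only opens them and inorganic ions pass through.

Before collecting sequences, list the descendants of both roots in your release. Read the definition of each term that contributes proteins, asking whether the substrate crosses the membrane. Subtract GO:0004970 and its descendants, along with any other branch that fails, and match direct annotations against what remains. Then tabulate by family to confirm that the glutamate receptors are gone and the known transporters remain.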